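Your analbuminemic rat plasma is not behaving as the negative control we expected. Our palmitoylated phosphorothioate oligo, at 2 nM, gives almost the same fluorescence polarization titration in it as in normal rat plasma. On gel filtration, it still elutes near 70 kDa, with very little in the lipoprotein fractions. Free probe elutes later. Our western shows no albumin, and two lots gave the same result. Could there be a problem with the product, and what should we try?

The plasma is probably fine, given your western and the matching lots. Most likely, other proteins are binding the phosphorothioate backbone, so removing albumin need not move the probe onto lipoproteins. At 2 nM, even a minor protein can bind all your probe, since each carrier's share follows its concentration divided by Kd, and other plasma proteins rise when albumin is absent. Elution near 70 kDa doesn't identify albumin. Histidine-rich glycoprotein (HRG) is similar in size and binds the backbone tightly, making it a plausible but unconfirmed candidate.

Binding through the palmitate or dye is the next possibility. Analbuminemic rats do retain trace albumin, but if that were responsible, the titration should shift to far more plasma.

I'd try these in order:

1. Add unlabelled, lipid-free phosphorothioate oligo at 0.1 to 10 µM to both plasmas, using a dilution that gives about 80% of maximal binding. Losing signal mainly in the analbuminemic plasma points to backbone binding, and that competitor may give you a usable control.

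2. Compare probes lacking palmitate or carrying a different dye to see which part drives any remaining binding.

3. Repeat gel filtration with unlabelled conjugate added to 1 to 10 µM. This can saturate scarce proteins and reveal an albumin-dependent difference. Adding back rat albumin at about 30 mg/mL should reverse that difference.

If the plasmas remain indistinguishable, use purified albumin versus buffer to test albumin binding, since it may still be the main carrier in normal plasma. Identify the other carrier by HRG depletion and add-back, or by biotinylated oligo pull-down and mass spectrometry. Should a sensitive rat albumin ELISA show more than traces, send us the result and lot numbers so we can investigate.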